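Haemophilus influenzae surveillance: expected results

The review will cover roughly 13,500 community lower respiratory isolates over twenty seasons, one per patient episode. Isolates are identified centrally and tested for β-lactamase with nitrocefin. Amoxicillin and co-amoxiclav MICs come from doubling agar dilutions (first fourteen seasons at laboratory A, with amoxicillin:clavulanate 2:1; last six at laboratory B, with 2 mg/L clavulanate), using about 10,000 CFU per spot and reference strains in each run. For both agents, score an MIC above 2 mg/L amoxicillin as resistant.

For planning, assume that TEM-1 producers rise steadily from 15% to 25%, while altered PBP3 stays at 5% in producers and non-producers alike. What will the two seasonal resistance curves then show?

I start with the mechanisms. TEM-1 confers amoxicillin resistance that clavulanate reverses, whereas altered PBP3 raises both MICs. If every PBP3 variant tested resistant, amoxicillin resistance would run from 15% plus 5% of 85%, about 19%, to 25% plus 5% of 75%, about 29%.

Could the clavulanate change distort this? On the deciding plate, with 2 mg/L amoxicillin, laboratory A supplies 1 mg/L clavulanate and laboratory B supplies 2 mg/L. To create a two-point step, roughly a tenth of producers would have to escape inhibition only at the lower concentration. H. influenzae is permeable, TEM-1 is readily inhibited and the inoculum is modest, so I expect both concentrations to suffice for nearly all producers.

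I also note that PBP3 variants often have MICs around the breakpoint, so some will score susceptible. That lowers both curves, and a small laboratory difference could move some borderline isolates, but it would not create a sustained trend.

I therefore expect amoxicillin resistance to climb steadily by about ten points, from 15–19% to 25–29%, tracking nitrocefin positivity. Co-amoxiclav resistance should stay roughly flat at about 5% or less, with no substantial step from the clavulanate change after season fourteen.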